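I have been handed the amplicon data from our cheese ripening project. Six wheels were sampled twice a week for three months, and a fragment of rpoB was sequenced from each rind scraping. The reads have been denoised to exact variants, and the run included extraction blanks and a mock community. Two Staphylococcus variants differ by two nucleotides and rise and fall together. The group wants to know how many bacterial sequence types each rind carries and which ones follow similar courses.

My default is to count each credible variant as a separate lineage. Do those two Staphylococcus variants give me a reason to do otherwise?

They would if one cell could carry both. That happens with 16S, because most bacteria have several copies and the copies can differ. A steady ratio could then come from one genome or from two organisms growing in step, and I would have to classify the sequences and search whole genomes to decide.

But we amplified rpoB, which staphylococci, like nearly all bacteria, carry once per genome. Two real alleles therefore come from different cells. Searching for a genome that holds both would add nothing, so I will run the ordinary analysis.

1. I will remove chimeras and off-target products, and translate the remaining variants to catch frameshifts and stop codons.
2. I will use the blanks to flag contaminants and the mock community to choose an abundance cutoff. This deserves the most care, since every artifact that survives adds a false type.
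3. I will assign taxonomy against an rpoB reference, leaving each variant in its own row.
4. I will count variants per sample at a common sequencing depth, so that deeper libraries do not look richer.
5. I will compare trajectories within each wheel, using both counts and proportions, because depth and normalization can each produce correlation. I will also check whether pairs still agree after allowing for the overall ripening trend.
6. I will see which pairings recur across wheels.

If both Staphylococcus variants pass the filters, they go into the report as two lineages with similar dynamics. They may interact, or they may just favor the same salt and pH, and these data cannot tell me which. I will label the totals as sequence types, since different strains can share an allele.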